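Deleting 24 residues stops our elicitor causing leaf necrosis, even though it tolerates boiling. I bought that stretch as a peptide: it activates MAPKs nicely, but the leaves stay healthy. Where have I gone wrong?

You probably haven't gone wrong. The deletion suggests those residues are necessary for necrosis, but they needn't be sufficient, and MAPK activation often occurs without cell death. I'd consider these explanations, in order:

1. Killing needs more of the protein. Your stretch may be only part of the active region, or need a second site. Try versions extended by 10 to 20 residues on each side, or truncate the protein from both ends.

2. The peptide is too weak or short-lived. MAPKs respond within minutes, whereas death usually needs prolonged signalling. Try 1, 10 and 50 µM, reinfiltrate the next day, and cap the ends if you reorder. Some segments that fail as free peptides kill on a carrier, possibly because it stabilises them. So before calling yours insufficient, test it as an uncleaved His-MBP fusion at about 1 µM, beside identically purified MBP.

3. Killing needs a fold. Small proteins, especially those with disulphides, can refold after boiling, and your deletion may have wrecked that structure. If reducing and alkylating the protein abolishes necrosis, switch to point mutations.

Start with the dose series, since you have the material. Put full-length protein and a scrambled or unrelated peptide on the same leaves, and score for a week. Comparing MAPKs at 15 minutes, one hour and four hours will show whether the peptide's signal fades early.

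Also test the deletion protein for MAPK activation. If that's gone too, you have a region necessary and sufficient for early signalling, which is worth reporting even if it never kills.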